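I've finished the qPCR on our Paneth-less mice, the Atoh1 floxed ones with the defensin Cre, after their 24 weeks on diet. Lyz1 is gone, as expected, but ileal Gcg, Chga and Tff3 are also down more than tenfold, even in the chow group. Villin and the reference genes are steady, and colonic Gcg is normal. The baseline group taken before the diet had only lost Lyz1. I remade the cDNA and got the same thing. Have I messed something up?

Probably not. Defa4-Cre Atoh1 knockouts can lose small intestinal goblet and enteroendocrine cells too as they age, while the colon is spared. If that's your driver, it fits your baseline, chow group and normal colonic Gcg. The timing and cause are uncertain, but occasional recombination in stem cells, or in cells that revert to them, could make mutant crypts accumulate.

1. Stain baseline and 24-week ileum with Alcian blue and for chromogranin A, alongside age-matched Cre-negatives, with colon as a positive control. Whole crypt-villus units lacking both would support this.
2. Measure Atoh1 transcript and the recombined allele in ileal epithelium, expecting much more deletion at 24 weeks if stem cells are involved.
3. If both look normal, re-extract RNA from a matched distal segment, since remaking cDNA wouldn't fix a sampling problem.

If confirmed, your diet results reflect broad small intestinal secretory loss and aren't Paneth-specific. Find when the loss starts and finish earlier, or consider diphtheria toxin-based Paneth ablation, which shouldn't leave mutant clones.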